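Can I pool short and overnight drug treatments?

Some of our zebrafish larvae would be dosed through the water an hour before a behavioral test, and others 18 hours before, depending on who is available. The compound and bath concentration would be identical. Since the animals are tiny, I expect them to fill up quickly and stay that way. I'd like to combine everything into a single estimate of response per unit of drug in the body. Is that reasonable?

Keep them separate until you have measured drug content and behavior at both durations. Week-old AB larvae (6–7 days) in 5 mM sodium valproate don't stay filled: they reach a few percent of the bath concentration at an hour, then fall roughly threefold by 18 hours. Experience differs between labs, so test your own conditions. A comparable fall would make your shared denominator wrong.

Harvest three age-matched pools of six larvae per duration, wash them thoroughly and alike, and use liquid chromatography–tandem mass spectrometry with larval-extract standards. Add a quick-dip control for surface drug, and check health and the bath's final pH and concentration. If content falls, standardize on the short soak for the higher level.

The original poster replies, "How much can I trust that comparison, and what if it comes out messy?"

With clean controls, it covers that compound, dose, strain, age and medium at those two times. High quick-dip readings mean repeating with better washes. Sick fish or drifting baths mean repeating with buffering, renewal or less drug. If it remains unclear, use one duration and measure content alongside every assay.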